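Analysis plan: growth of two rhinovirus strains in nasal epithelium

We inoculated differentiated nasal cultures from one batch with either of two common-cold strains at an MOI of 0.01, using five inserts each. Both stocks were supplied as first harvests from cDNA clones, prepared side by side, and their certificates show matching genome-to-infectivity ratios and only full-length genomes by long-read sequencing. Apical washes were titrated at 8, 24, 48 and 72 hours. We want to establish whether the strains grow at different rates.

The strains will be compared at the single dose used. That design can mislead when stocks have different histories, as when a passaged isolate is set against a freshly rescued virus. One inoculum may then carry more defective interfering particles, which escape titration and can depress growth even at 0.01. Such a comparison needs a dose series reaching down to 0.001. These stocks, however, share one history, contain no detectable defective genomes and deliver the same number of genomes per infectious unit, so extra doses are unnecessary for that purpose.

1. Convert titers to log10 values and plot each insert's curve, marking values below the detection limit.
2. Fit a mixed model with strain, categorical time and their interaction as fixed effects, and a random intercept for insert. Treat undetectable titers as censored.
3. Report the difference between strains in the rise from 8 to 24 hours, with its 95% confidence interval, as the primary result.
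4. Report peak titers as a secondary result.

A clear gap before the plateau will be interpreted as a strain difference in these cultures.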